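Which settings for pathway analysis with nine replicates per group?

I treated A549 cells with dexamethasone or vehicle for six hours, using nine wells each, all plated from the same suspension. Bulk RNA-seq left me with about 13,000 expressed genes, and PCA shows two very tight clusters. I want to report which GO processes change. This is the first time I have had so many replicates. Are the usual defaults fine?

Plot each gene's score against its abundance before picking any settings. Normalize by median of ratios, calculate (treated mean − vehicle mean)/(treated SD + vehicle SD), order the genes by average count, and make thirteen boxes of 1,000. Widening below a few tens of reads is harmless, but a funnel that keeps opening signals bias. Get edgeR dispersions from the raw counts too. Expect trouble around 0.01 or lower, and trust the plot for intermediate values.

Sister wells can vary so little that counting noise dominates, which rewards high counts. At dispersion 0.001, a doubling scores roughly 3 at 100 reads but 10 at 10,000. GSEA's default phenotype permutation builds a null without such extremes, so a couple of abundant genes can make an unremarkable GO term significant. Nine replicates won't protect you.

If you see the funnel, give GSEAPreranked all 13,000 signed scores and select "classic". It permutes gene sets and uses only ranks. Correlated genes can still inflate its significance, so test your headline terms with camera as well.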